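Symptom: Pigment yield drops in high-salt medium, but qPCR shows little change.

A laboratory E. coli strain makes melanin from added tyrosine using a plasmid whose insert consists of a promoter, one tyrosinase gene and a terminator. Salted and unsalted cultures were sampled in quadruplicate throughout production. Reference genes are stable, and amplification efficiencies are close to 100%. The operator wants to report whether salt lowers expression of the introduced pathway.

Action: Use the tyrosinase assay as your readout. One gene can misrepresent a pathway encoded by several, since even members of one operon may move in different directions under stress. This insert carries a single gene, so you have already covered it.

At each time, subtract mean reference Cq from tyrosinase Cq to get ΔCq. Unsalted ΔCq minus salted ΔCq is the log2 fold change. If the confidence intervals exclude a meaningful decrease, report that salt did not appreciably lower the transcript, and look next at growth and enzyme activity.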